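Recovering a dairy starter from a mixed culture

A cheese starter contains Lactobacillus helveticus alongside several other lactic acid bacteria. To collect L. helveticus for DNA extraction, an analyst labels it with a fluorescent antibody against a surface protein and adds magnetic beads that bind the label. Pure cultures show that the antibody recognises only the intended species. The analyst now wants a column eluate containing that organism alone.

An eluate collected straight away could be wrongly called pure, because other species can adhere to the target and follow it however specific the antibody is. Once antibody and beads are bound, wash away any serum, which inhibits trypsin. Incubate the cells in 0.25% trypsin-EDTA for 15 minutes at 37 °C, then load the column. Digestion can release the neighbours while sparing fluorescence and magnetic capture. Antigens may differ in sensitivity, so compare treated and untreated portions, shortening the digestion if recovery falls. Confirm purity by plating and sequencing.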